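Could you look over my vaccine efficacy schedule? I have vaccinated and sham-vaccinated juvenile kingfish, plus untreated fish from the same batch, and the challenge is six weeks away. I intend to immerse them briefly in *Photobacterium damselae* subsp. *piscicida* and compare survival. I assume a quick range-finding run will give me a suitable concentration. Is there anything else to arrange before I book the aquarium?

Arrange ethical cover for a small wound, because range-finding in undamaged fish will probably yield no usable dose. Their skin appears to keep this organism out, leaving deaths few and irregular up to 10⁷ CFU/mL. A standard nick lets mortality climb with exposure.

Three weeks before the trial, test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on nicked, untreated fish, with about 20 per level split between two tanks. Add intact fish for comparison, as the technique rests on little evidence. Look for a rising response in both tanks, and take the concentration that kills about 60–80%.

On the day, have a blinded operator anesthetize each fish, make a single 1–2 mm scalpel nick in the tail, and move it promptly into the aerated bath for two minutes.

Book shared tanks and stock the marked groups evenly, which balances tank effects. Infection rarely passes to uninjured neighbors, but monitor nicked, mock-bathed fish in those tanks and on independent water.

Bear in mind that this design can overlook immunity at the skin itself.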